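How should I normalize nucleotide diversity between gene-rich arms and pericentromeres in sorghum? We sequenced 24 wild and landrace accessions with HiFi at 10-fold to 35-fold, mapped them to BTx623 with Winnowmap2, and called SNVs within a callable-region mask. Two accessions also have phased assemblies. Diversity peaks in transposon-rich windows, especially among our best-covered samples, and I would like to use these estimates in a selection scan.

Normalization won't help if the peaks are false calls, and their link with coverage is a warning. Your accessions carry DNA that BTx623 doesn't. Its reads can attach to similar transposons with top mapping scores, and your mask cannot screen them by source. The resulting loss of accuracy can exceed that from polyploidy.

Use your two assemblies to find out:

1. Align each haplotype to BTx623 with minimap2's asm5 preset, and treat variants in regions that are one-to-one in both haplotypes as truth.
2. Generate synthetic reads at roughly 10-fold and 30-fold.
3. Make a subset in which each read has more than half its bases from those regions.
4. Run both sets through your pipeline. Mismapping is indicated if the subset regains precision and depth stops hurting, although recall may drop.

Repeat this with minimap2 as the read aligner. Expect it to beat Winnowmap2 on F1, even though human benchmarks don't separate them, but trust your own scores because plant evidence is narrow. If mismapping is confirmed, try stricter masks or a pangenome, and benchmark that unproven fix before scanning for selection.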